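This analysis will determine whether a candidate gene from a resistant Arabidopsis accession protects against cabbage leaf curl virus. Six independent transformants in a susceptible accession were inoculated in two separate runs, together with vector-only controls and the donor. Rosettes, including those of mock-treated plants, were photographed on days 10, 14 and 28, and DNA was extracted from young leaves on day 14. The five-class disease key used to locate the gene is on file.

We will replace the key with separate blind ratings of chlorosis and curling, each from 1 to 5 relative to matching mocks. Under a single key, one unresponsive symptom could conceal relief of the other and even a tenfold fall in virus. Each rating will be tested against vector-only controls by Mann–Whitney, with multiplicity correction. Resistance will require lower qPCR load and at least one reduced symptom in independent lines in both runs, regardless of the donor's appearance. Prior evidence is slight, so we will check which symptom follows load.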